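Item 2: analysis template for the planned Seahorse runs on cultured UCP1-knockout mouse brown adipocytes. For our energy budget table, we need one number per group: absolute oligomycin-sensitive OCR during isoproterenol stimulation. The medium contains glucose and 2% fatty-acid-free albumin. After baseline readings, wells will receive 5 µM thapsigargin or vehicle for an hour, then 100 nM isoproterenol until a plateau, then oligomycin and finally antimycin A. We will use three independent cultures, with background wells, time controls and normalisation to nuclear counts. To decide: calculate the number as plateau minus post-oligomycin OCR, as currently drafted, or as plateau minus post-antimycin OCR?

The two subtractions differ by the respiration that survives oligomycin but stops with antimycin, which is mainly proton leak. Deleting UCP1 does not make that zero. Mitochondria retain a basal leak, and fatty acids released by isoproterenol can increase it through other carriers. Plateau minus post-antimycin OCR would include all of this and give you total mitochondrial respiration.

The draft could still mislead if thapsigargin and vehicle wells differed in some way that contaminated the oligomycin step. Thapsigargin raises cytosolic calcium and might alter lipolysis, leak or non-mitochondrial oxygen use. But each well supplies its own post-oligomycin value, so a steady difference in leak or background consumption cancels. A leak that kept growing as fatty acids accumulated would be more troublesome, because it would shrink the apparent drop. Your 2% fatty-acid-free albumin strongly buffers those fatty acids, you wait for a plateau, and the time controls will show any remaining drift. Albumin can also bind lipophilic inhibitors, but it is the same in both groups, and changing the subtraction would not correct a dosing problem. Unequal cell numbers after the hour of treatment are handled by the nuclear counts, and instrument background by the empty wells.

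There is also the difference between a cell before and after oligomycin. Blocking ATP synthase raises membrane potential, which tends to increase leak, while a lower ATP supply can restrict fatty acid activation. Glucose in the medium supports glycolytic ATP and softens the latter effect. These are reasons why oligomycin-sensitive OCR only approximates the oxygen spent on ATP synthesis, but your table asks for the oligomycin-sensitive rate itself, and that is what the step measures. Since you want its absolute value during stimulation, a baseline shifted by thapsigargin does not need subtracting either.

Keep the template as drafted, with plateau minus post-oligomycin OCR for each well, normalised to nuclei, averaged within each culture and then across the three cultures.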